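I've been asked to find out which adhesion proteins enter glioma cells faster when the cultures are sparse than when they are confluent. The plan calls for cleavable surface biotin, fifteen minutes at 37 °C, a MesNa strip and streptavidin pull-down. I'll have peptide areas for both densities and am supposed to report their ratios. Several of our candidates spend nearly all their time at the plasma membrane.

I should add never-warmed, stripped dishes at each density, process them identically, and subtract their peptide areas before taking ratios. Any surface biotin that MesNa misses gets pulled down as if it had entered the cell. If a candidate internalizes 2% and the strip leaves 2%, half its signal is background.

Strips perform differently from lab to lab, so I need my own number. I'll fix and permeabilize four samples for flow cytometry with fluorescent streptavidin. Unlabeled cells set zero, cold unstripped cells set the total, and never-warmed stripped cells give the leftover fraction. Warmed stripped cells, less that fraction, give uptake. My slow candidates could fare worse than this average.

Unless the leftover is trivial even for them, I'll cover it with free streptavidin on cold, intact cells after stripping and quenching. Thorough washing before lysis will keep spare streptavidin off the internal biotin. I want to see the cold signal drop with subtracted uptake unchanged, especially since masking is known to work in HeLa and these are glioma cells.

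I can't assume the mask lasts through the pull-down, so the cold dishes stay in either way.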